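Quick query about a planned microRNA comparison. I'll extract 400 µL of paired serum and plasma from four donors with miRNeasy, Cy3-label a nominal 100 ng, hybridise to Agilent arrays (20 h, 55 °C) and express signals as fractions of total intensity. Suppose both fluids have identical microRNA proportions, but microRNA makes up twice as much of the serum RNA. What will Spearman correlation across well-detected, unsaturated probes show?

Loading by total RNA mass was developed for cells and tissues, where abundant ribosomal RNA makes mass measurable and a reasonable guide to microRNA input. Serum and plasma lack that property, so a nominal 100 ng is unreliable. Here, equal true masses would put twice as much microRNA on the serum array.

The question is whether that changes probe order. Within the working range, doubling every target approximately doubles every signal. Differences in probe affinity and labelling efficiency are shared by both fluids, and dividing by total intensity removes the common factor. Spearman correlation is unaffected by that division, or by any shared monotonic curvature in response.

Distortion would require probes to respond so differently to loading that many overtook one another. This is plausible near background or saturation, but those probes are excluded. Remaining departures over a twofold change should be small against abundances spanning orders of magnitude, and would mostly swap close neighbours.

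Spearman correlation should therefore be close to 1, at about the level of technical replicates. Serum may yield more detectable microRNAs near the threshold, but its greater microRNA content will not appreciably lower the correlation among probes well detected in both fluids.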